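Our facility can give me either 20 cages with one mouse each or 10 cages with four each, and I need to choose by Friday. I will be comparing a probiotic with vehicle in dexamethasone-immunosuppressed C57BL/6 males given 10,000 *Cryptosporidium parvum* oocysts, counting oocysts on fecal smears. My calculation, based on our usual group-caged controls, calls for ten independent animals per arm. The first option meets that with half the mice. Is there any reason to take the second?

Take the ten cages of four. Your calculation describes grouped mice, and in this model isolated mice shed much less, for reasons that are unknown. Expect about a third or more of them to be smear-negative, with counts several-fold to tens of times lower. Being inbred or male does not protect against the drop. A useful probiotic could then look ineffective because the controls barely shed.

Randomize five whole cages to each arm and keep the groups together throughout. On each sampling day, take pellets directly from every marked mouse. Average each animal's counts over the days, then average the four animals, and compare the arms using five cage means apiece.

Check the power before you sign. Because cagemates are correlated, you need 10 × (1 + 3ρ) mice per arm, where ρ is the within-cage correlation estimated from your grouped controls. If ρ were 0.3, that would be 19 mice, which five cages cover. Book the cages of four, and ask for more of them if ρ exceeds about one third.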